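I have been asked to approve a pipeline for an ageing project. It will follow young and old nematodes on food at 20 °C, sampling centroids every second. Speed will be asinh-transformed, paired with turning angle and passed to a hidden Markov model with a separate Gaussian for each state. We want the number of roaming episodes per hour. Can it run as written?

I notice that the form of the noise is declared in advance and never tested. When a model has no place for something real, it books that thing under another heading. I remember this from MRI of brain blood flow, where assuming that cerebrospinal fluid gives no signal credits its signal to nearby grey matter and inflates the flow.

Here the homeless contribution is the occasional wild frame, and the available heading is a change of state. The transform won't make the tails Gaussian. I would count too many episodes, and if outliers differ with age, I could mistake that for a difference in restlessness.

So I will ask for changes. Emissions should be Student's t with five degrees of freedom, so that one outlier cannot force a switch. Covariance should be pooled and switching held at 1/86,400 per frame until convergence, followed by a single free pass. I will vary that penalty to see whether the age comparison holds.

Turning angle goes, because it is mostly reversals and gets noisy when worms slow down. I will substitute a reversal flag and add acceleration, whose correlation with speed marks dwelling.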